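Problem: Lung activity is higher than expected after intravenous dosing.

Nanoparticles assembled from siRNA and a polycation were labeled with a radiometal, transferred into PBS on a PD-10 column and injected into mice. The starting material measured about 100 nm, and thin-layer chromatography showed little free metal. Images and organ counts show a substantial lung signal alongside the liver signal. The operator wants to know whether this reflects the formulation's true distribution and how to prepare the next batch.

Likely cause: The cleanup itself may have produced micron-sized aggregates, which can catch in lung capillaries. Resin contact and weakened charge repulsion in PBS are plausible triggers. A size measured before the column misses this change, and aggregated material can still be radiochemically pure.

Remedy: Add a filtration after desalting, and treat the filtrate as the dosing stock.

1. Wash the column with about 25 mL PBS. Apply the labeling mixture and collect PBS eluate in portions of about 0.2 mL.
2. Assay each portion for activity and a particle signal, such as fluorescence. Keep about 1 mL from the shared peak.
3. Put that material through a sterile 0.22 µm PVDF syringe filter. Expect to retain roughly 80%.
4. Determine activity per milliliter and particle concentration afterward, using standards made from the same particles. The liquid may be only a twentieth as concentrated as the original stock.
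5. Multiply the dose per kilogram by body mass and divide by the filtrate concentration. Verify that the resulting volume is permitted and contains sufficient activity, plus sufficient iron if iron oxide is being imaged by MRI.

Verification: Before using more animals, perform these steps with nonradioactive metal and take light scattering readings after labeling, the column and the filter. A large population appearing after the column identifies the source. Its share of the signal does not predict the mass lost, because scattering overweights large objects. The filtrate should show one population with a polydispersity index under about 0.3. On agarose, it should release free siRNA with heparin and none without. Continue checking radioactive batches by thin-layer chromatography.

Limits: Do not use this remedy if the main population is near the pore size. Too much chelator can bring it to about 200 nm, so load only what efficient labeling requires. Experience is confined to one platform, and reduced lung uptake is expected but unproven. Check recovery and cargo retention whenever the formulation changes.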